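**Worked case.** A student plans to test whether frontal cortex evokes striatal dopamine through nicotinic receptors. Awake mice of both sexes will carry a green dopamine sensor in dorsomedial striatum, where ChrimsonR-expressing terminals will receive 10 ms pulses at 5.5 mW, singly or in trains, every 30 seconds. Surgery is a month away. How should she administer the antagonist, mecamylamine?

**Analysis.** The response is produced by forcing many inputs to act together. Under such generous conditions, output can be a poor guide to the contribution of any one step. In a purified reaction, for example, fully active kinases cause so much β-catenin to be tagged for destruction that the helper protein APC seems to add little.

The student's stimulation could similarly keep dopamine high with only some receptors working. A route giving partial block would then suggest that she had the wrong pathway. Although this mechanism is unproven, the false negative is real: 10 mg/kg intraperitoneally can have little or no effect on optogenetically evoked dopamine, despite strongly suppressing the visually evoked kind. Peripheral effects restrict higher doses, and gentler stimulation is no assured cure.

**Method.** She should infuse at the recording site through an optofluid cannula, using fresh, filtered mecamylamine at 2 µg/µL in sterile saline. After 7.5 minutes of baseline, she should pump at 0.06 µL/min for about ten minutes and repeat the recording. The measure is the peak within two seconds of stimulation, as a percentage of baseline. She can provisionally expect about 40% to remain, and should compare this with saline infusions in the same mice on counterbalanced days.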